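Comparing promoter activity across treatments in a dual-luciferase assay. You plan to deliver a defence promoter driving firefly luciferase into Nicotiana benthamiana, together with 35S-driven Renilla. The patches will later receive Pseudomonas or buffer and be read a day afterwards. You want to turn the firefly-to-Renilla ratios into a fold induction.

Output from 35S does not always stay constant through infection. In Arabidopsis leaves given Pseudomonas, it can decrease, remain flat or increase over about a day, and reports from different labs are at odds. Nicotiana therefore needs its own test. If Renilla halved, an unchanged firefly signal would look like twofold induction, however reliable Renilla was in healthy leaves.

To diagnose this, deliver one reporter mixture to both halves of a leaf on at least three plants. Later, infect one half and mock-treat the other. Take discs at 14 to 20 hours and at your intended reading time. Express each luciferase separately per unit of total protein, then divide infected Renilla by mock Renilla within each leaf.

If you also overexpress a Nicotiana regulator, measure its native and introduced products together, against infected patches lacking that construct.

Keep Renilla as the denominator for these conditions if it holds steady. If it moves, report the change and present firefly per total protein, with enough additional leaves to average out uneven delivery.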